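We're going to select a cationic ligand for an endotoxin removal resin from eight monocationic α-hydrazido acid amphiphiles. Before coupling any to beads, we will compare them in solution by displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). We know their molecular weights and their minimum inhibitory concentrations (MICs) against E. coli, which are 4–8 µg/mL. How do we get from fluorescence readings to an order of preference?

First find where each ligand's signal is still rising, by titrating from one eighth to four times its MIC with and without LPS. The need for this follows from how the score is built.

Let F0 be the fluorescence of LPS plus probe, Fref the value with 60 µg/mL colistin added, and F the value with ligand. Displacement brightens the probe, giving the response R = 100 × (F − F0)/(Fref − F0). The denominator is fixed, so any loss in F is scored as weaker binding.

For these amphiphiles, F rises until about the MIC and falls at two to three times it, even below their critical micelle concentration. One value of R can thus correspond to two doses. Since the fall differs among analogues, high-dose scores can also reorder them, and dividing by the colistin response cannot undo that.

Therefore, use only doses below any peak. If the signal also falls without LPS, go lower or use another assay. Without the titration, first try one eighth, one quarter, one half and one times each MIC, inspecting every curve. Convert doses to molarity, and order the ligands by R at a shared concentration on their rising portions.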